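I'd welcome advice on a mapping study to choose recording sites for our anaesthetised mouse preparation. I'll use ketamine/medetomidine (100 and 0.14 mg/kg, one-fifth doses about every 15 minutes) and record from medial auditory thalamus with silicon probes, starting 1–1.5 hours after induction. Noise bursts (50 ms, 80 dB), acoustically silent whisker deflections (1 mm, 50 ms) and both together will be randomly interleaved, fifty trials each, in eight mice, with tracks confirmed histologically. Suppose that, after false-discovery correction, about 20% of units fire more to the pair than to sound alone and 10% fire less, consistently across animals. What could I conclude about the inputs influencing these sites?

Because the deflections are silent and the sound is identical across conditions, a difference between paired and sound-only trials points to a whisker-driven influence. False-discovery correction and consistency across eight mice make chance unlikely, and histology establishes where the units lie.

Could anaesthesia produce that difference? Ketamine and medetomidine do alter thalamic excitability, and depth will fluctuate between top-ups. However, those changes take minutes, and random interleaving spreads them across all trial types. The drugs may affect the strength and balance of modulation, so the percentages could differ in awake mice, but whisker signals still need a pathway through which to act. You are also choosing sites for this same anaesthetised preparation, making it the right state to map.

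You could therefore conclude that somatosensory input, arriving directly or through other structures, modulates sound responses in about 30% of the sampled medial auditory thalamic units, with facilitation roughly twice as common as suppression. Target the confirmed locations where those units recur across animals.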